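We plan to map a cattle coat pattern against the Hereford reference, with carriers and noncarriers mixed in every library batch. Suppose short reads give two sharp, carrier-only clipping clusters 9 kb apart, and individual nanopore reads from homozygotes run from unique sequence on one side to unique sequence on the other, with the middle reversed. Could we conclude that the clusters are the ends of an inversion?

A library artefact is the usual worry, but it wouldn't follow genotype through mixed batches.

Inferring position from clipping is a subtler risk. When a sample contains DNA that the reference lacks, its reads can lodge on a similar repeat and be clipped there, making an intact site look broken in carriers alone. To mislead you, though, this needs the location to rest on matches short enough to belong somewhere else.

Your nanopore reads would be anchored in unique sequence at both ends and cross everything between. Each would show both junctions, in place, on one molecule.

So yes, you could report a 9 kb inversion. Take the coordinates from the junction sequences, and genotype the cohort from the split reads as usual.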